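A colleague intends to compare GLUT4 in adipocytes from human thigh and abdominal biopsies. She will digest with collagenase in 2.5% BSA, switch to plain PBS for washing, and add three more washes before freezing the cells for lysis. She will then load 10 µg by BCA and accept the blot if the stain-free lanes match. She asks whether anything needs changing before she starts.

The digestion buffer needs changing. Albumin introduced there can survive all her washes, and BCA and stain-free imaging both include it. Matching lanes could therefore contain different amounts of adipocyte protein, making GLUT4 look falsely low. Some antibodies also show an artifact near 60 kDa that is easily confused with GLUT4.

Omitting BSA from start to finish eliminates both problems, apparently without reducing yield, though support for that is slight. She should digest and wash without it, verify cell recovery and integrity on her first attempt, and then load as planned.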